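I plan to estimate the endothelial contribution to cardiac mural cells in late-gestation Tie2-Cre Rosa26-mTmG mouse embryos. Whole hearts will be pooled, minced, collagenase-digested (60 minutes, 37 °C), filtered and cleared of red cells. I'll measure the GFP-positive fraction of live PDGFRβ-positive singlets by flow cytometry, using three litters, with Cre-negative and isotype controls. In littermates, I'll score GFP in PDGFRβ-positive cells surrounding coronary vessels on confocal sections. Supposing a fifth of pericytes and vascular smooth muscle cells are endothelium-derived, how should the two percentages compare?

The two methods count different populations. Sections identify mural cells by their position around vessels, whereas flow accepts any PDGFRβ-positive cell. Whole hearts include valve mesenchyme, which expresses PDGFRβ and derives largely from endocardium, so Tie2-Cre labels most of it. Cre-negative and isotype controls cannot expose this, because both signals are real.

The coronary mural population is still modest before birth, while valves are densely cellular and should be substantially released by an hour in collagenase. As a rough illustration, 100 mural cells supply 20 GFP-positive cells. Adding 25 to 50 valve cells, 75% labelled, raises the fraction to about 31 to 38%. Even ten would give 25%.

PDGFRβ-positive fibroblasts, mostly epicardial and unlabelled, pull the other way. However, some are also endocardium-derived, and at roughly 15% labelling it would take several hundred per 100 mural cells to cancel the valve contribution.

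Sections should therefore give about 20%, while flow will probably read higher, plausibly around 30% or more, overstating the endothelial contribution. Remove the atria, valves and outflow tract before digestion, and exclude PDGFRα-positive and CD31-positive cells, ideally confirming mural identity with NG2 or CD146. The two percentages should then converge.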